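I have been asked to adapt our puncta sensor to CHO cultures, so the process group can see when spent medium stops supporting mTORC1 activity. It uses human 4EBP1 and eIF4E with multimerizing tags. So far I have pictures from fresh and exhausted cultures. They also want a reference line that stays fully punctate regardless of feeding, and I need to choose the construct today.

The customary choice is T37A/T46A/S65A/T70A, but it still gains puncta as mTORC1 shuts down, making it unfit as a ceiling or a counter-screen. I will order 4EBP1 with the remaining serines and threonines turned to alanine too. My less proven fallback is replacing the RAIP docking motif with alanines. I will require equally high puncta scores in equally bright cells given vehicle or Torin1, trying 50 nM for 12 hours and confirming that wild type responds. Other labs report mixed outcomes, so I will check the four-site mutant in CHO as well.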